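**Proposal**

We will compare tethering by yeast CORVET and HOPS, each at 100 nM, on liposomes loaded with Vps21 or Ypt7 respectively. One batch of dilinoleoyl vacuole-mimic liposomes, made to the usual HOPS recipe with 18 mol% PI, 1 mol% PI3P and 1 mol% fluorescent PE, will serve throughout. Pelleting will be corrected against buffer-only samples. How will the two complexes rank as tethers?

**Review**

Liposomes that sediment by themselves are the obvious objection, but the buffer-only correction covers them.

My concern is that the common test condition was developed for one of the two contestants. When an input clears one responder's threshold and falls short of the other's, a difference in requirement looks like all versus nothing. Filaments that suit a rat's paw, for example, are often too weak to make it withdraw its chin while feeding, although stronger ones do.

The weak filament in this proposal is the PI3P content. HOPS accepts a wide range of membranes and should tether well, whereas CORVET will stay near background. The authors would rank it as a feeble tether, or no tether at all, when they had given it unsuitable lipids.

For efficient tethering, yeast CORVET requires about 10 mol% PI3P, ten times the proposed amount. Please budget for that, and compare both complexes at 1, 5 and 10 mol%, with PC at 46.6, 42.6 and 37.6 mol% and Rab-free controls throughout. If only one batch is affordable, choose 10. Do not offset the cost by omitting other lipids, because CORVET fails on simple dilinoleoyl PC/PE even at that level. The full dilinoleoyl vacuole-mimic background must stay.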